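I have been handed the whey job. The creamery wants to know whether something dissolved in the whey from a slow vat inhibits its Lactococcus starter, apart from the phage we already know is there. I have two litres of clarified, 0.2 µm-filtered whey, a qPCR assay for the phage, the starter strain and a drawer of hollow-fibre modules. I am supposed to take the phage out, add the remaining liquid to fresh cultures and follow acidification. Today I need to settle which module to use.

I should choose the largest cutoff whose permeate no longer infects the starter. Comparing phage size with pore size will not settle this, because ratings are nominal and pores vary. Even 95% retention is only a 1.3-log reduction. The remaining phage could multiply and stall a culture about as thoroughly as untreated whey, and I would blame an inhibitor that does not exist.

First, I will save some feed and pass about 10 ml through descending cutoffs, beginning with 750, 500 and 300 kDa. At each stage I will concentrate tenfold, sample the permeate and send the rest onward.

Second, I will restore the fractions to the starting volume with phage-free buffer, allowing for the samples removed.

Third, I will run qPCR on everything. Log reduction is log10(feed concentration/permeate concentration), but the more useful number is the dose per culture, which is concentration multiplied by volume added.

Fourth, I will count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts of the same order as genome copies would argue against free DNA, although unrelated phages will stain too.

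Fifth comes the test that decides. I will give the susceptible starter each fraction, the feed or buffer alone. Since poor growth could mean either phage or an inhibitor, I will also look for plaques. Any qPCR-positive permeate counts as infectious until it passes. If it fails, I will refilter or lower the cutoff, going no tighter than necessary because I could lose a protein inhibitor.

For oyster herpesvirus, 750 kDa can pass a lethal dose and 500 kDa is the starting choice. That guidance rests on thin evidence, and my phage needs its own calibration. Finally, I will test permeate made directly from whey, since a membrane late in the series receives an already depleted feed.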